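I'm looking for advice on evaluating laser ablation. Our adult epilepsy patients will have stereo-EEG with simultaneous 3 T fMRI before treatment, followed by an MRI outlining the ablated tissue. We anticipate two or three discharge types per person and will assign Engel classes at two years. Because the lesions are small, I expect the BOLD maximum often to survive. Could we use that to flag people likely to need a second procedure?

A surviving maximum is too crude a flag. After resection, it points to failure when a confident map loses none of its significant clusters, but people often do well when a secondary cluster is taken. Flagging both kinds gives a false alarm roughly four times in ten. This is known from retrospective work on adult resections at 3 T, and labs do not all get the same result, so you need to verify it for ablation.

Begin by thresholding the positive response to each discharge type at z > 3.1, with cluster P < 0.01. Take the maxima of the first and second clusters as z1 and z2. A map has medium confidence when 0.0813·z1 + 0.6135·(z1 − z2) > 1 and high confidence when 0.025·z1 + 0.080·(z1 − z2) > 0.302. Work only with those reaching medium or above, probably about half.

Next, register the ablation outline to each map and sort it:

- It is fully concordant if the maximum is inside the lesion.
- It is partially concordant if the maximum is outside but within 2 cm, and its cluster overlaps the lesion.
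- It is partially discordant if the leading cluster survives but another is ablated.
- It is fully discordant if no cluster is ablated.

Test the first group against the last with Fisher's exact test, scoring Engel I–II against III–IV. Present the middle two separately as indeterminate. With resections they make up about 40% of screened maps, and even full concordance brings a good outcome only about half the time.

Then lay out both discordant groups' outcomes with lesion volume, one row per person. Only consistently bad results in both would justify combining them. Make full discordance your sole candidate flag, and hold it back from clinical use until enough of your own cases show that it goes with poor outcome.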